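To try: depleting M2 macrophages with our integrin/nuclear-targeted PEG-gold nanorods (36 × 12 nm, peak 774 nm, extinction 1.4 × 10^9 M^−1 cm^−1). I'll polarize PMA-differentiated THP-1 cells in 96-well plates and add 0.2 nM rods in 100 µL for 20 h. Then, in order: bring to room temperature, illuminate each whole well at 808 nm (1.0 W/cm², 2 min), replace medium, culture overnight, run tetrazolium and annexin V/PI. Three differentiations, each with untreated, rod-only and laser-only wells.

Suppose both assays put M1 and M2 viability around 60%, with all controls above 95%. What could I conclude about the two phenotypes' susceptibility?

If equal killing were misleading, the step to suspect would be illuminating before changing the medium. Free rods could heat the whole well and kill both phenotypes regardless of uptake, while rod-only and laser-only wells stayed healthy.

We can estimate that heating. Your extinction and concentration give an absorbance of 0.28 per centimetre, or about 0.09 through 3 mm of medium. That removes at most about 18% of the light, and less at 808 nm. A 0.32 cm² well receives about 38 J, so the rods absorb roughly 5 to 7 J. In 100 µL, that gives a rise of roughly 12 to 17°C with no heat loss. Starting near 22°C, the well would reach about 39°C at most, and probably the low to middle thirties once the plastic takes its share. Killing 40% within two minutes would need temperatures around the upper forties or higher. Uptake and settling move the gold downward without adding any, and should make the bottom only a few degrees warmer. Bulk heating is therefore an unlikely explanation.

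The medium change could also discard detached, dying cells and hide a difference in the annexin assay. However, those losses would still lower the tetrazolium signal against each phenotype's own control. Agreement between the assays argues against a large hidden loss.

You could conclude that M1 and M2 THP-1 cells are about equally susceptible to this treatment, with roughly 40% killed in a way that needs both rods and light, most likely through cell-associated rods. These conditions do not selectively deplete M2 cells. The result does not establish the killing mechanism or equal sensitivity per internalized rod, and the latter would require measuring gold per cell.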